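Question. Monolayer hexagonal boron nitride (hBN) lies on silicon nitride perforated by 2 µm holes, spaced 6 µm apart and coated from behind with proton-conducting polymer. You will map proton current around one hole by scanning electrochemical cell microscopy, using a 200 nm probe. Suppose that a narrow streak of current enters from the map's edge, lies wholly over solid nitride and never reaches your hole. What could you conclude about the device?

Model answer. The support is expected to silence everything above it, yet it has openings, and the permeable sheet merely rests on top. Wherever such a sheet lifts, whatever crosses it may move sideways through the gap to an opening. A signal therefore needn't have an exit directly beneath it.

Here the gap would be the cavity under a wrinkle, and the exit could be a neighbouring hole outside the map. Calling the streak a leak could mean condemning a sound device and discarding real transport.

The streak alone does not establish damage. Monolayer hBN on intact substrate can carry proton current along wrinkles that reach a polymer-backed hole, probably through trapped water, although the evidence is still thin. To decide, record atomic force microscopy height and adhesion maps of the coated device, including the surrounding holes, and overlay the current. If the streak follows a ridge a few nanometres high back to any hole, channel transport is supported. If it has no such connection, investigate leakage or damage.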